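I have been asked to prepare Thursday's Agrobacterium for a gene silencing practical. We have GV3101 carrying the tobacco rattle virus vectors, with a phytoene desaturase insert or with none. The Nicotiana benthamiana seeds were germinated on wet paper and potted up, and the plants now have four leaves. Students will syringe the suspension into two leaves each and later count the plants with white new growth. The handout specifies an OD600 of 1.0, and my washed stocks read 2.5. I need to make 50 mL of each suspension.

Is 1.0 too dense? It can be when germinated seeds sit in Agrobacterium for many hours. Silencing then often peaks near 0.3 to 0.4, and borrowing the leaf density can lose most of the silenced seedlings. These seeds, though, germinated on wet paper, and the plants first meet the bacteria through a syringe at the four-leaf stage. That is ordinary leaf infiltration, for which 1.0 is customary, so I will follow the handout. Each suspension needs 50 × 1.0 / 2.5 = 20 mL of stock and 30 mL of infiltration buffer.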